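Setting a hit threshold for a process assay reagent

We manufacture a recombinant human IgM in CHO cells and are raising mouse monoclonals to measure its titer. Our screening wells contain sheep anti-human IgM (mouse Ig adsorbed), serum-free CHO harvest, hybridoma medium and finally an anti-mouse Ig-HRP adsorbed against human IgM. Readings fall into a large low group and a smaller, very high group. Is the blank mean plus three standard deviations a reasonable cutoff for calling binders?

No cutoff will settle this, because the high group may include clones that recognize nothing on your plate. Adsorption on mouse Ig, which is mainly IgG, can leave sheep antibodies that hold mouse IgM by its μ chain. Your conjugate then correctly reports mouse antibody, so adsorbing it against human IgM offers no protection.

The key change is a duplicate screen that is blind to IgM. Coat with F(ab')2 anti-human IgM, add harvest and supernatant as before, and detect with protein G-HRP. The fragment is essential because protein G would stick to a whole sheep IgG coat. A known mouse IgG against human IgM should stay positive, and a nonspecific mouse IgM should be blank.

Call a well a candidate when both screens detect it and omitting harvest abolishes the signal, then verify it on purified product. Isotype wells seen only by anti-mouse Ig. Some may be weak IgG worth keeping, while IgM clones need testing on directly coated product.

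This artifact is only sparsely documented. To see whether your serum causes it, put nonspecific mouse IgM on coated and uncoated wells without harvest, using your original conjugate.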